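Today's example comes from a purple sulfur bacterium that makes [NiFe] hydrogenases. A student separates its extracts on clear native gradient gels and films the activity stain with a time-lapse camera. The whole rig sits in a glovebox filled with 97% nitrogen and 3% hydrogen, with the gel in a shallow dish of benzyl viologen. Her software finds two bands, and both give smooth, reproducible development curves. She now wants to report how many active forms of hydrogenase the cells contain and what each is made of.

Before she counts anything, ask where the substrate comes from. It comes from the gas above the dish. At room temperature, dissolved hydrogen is about 0.8 mM times its partial pressure in atmospheres, so she has about 24 µM, some thirtyfold less than pure hydrogen provides. Hydrogen also helps reactivate oxidized [NiFe] enzymes. Complexes respond unequally to a shortage, so even a major one can stay blank while its neighbors develop beautifully. No camera can record a band that never stains.

Here is what she should do. First, run chilled, anoxic gels in duplicate with equal loads, about 200–400 µg of crude protein per lane if the enzyme is scarce, and include a hydrogenase deletion strain.

Second, inside the glovebox, seal one gel in a transparent, gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. She can add tetrazolium chloride for a permanent stain.

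Third, and this matters most, flush that vessel with 100% hydrogen at a safely vented station and keep it under that gas throughout staining. She films through the wall, admitting no air, until no new bands appear. This gel supplies her inventory.

Fourth, stain the duplicate under glovebox gas with the same dye for the same time, to learn which forms need high hydrogen.

Finally, record the apparent mass of every band absent from the deletion lane, however faint, and excise it for mass spectrometry. She compares those masses with summed subunit masses, allowing repeated subunits. The assignments are provisional, because complexes can migrate together, small subunits can escape detection, and subcomplexes can arise during electrophoresis.

The evidence for this effect is qualitative and comes from one enzyme, and the mechanism is unsettled, so her paired gels are the check for her organism. Remember also that pure hydrogen shows what can be active. Questions about physiological conditions call for lower pressures.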